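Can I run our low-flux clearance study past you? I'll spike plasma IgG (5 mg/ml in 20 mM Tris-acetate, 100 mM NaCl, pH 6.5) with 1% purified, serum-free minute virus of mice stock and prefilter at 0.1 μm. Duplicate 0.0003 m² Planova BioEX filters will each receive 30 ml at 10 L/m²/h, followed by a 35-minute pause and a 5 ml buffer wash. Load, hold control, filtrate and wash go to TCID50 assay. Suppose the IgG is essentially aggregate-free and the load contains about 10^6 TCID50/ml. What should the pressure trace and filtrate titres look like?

The flow is 3 ml/h, so loading takes 10 hours and reaches 100 L/m², or 500 g IgG/m². The wash takes another 100 minutes.

Spike impurities could foul the membrane and make the run unrepresentative, but that would require appreciable debris, protein or DNA. A purified, serum-free stock diluted a hundredfold and prefiltered supplies very little. The total challenge of 3 × 10^7 TCID50 per filter is modest, as is the load of aggregate-free IgG, so substantial plugging is unlikely.

Low flux and the pause could let retained virus diffuse free and migrate deeper. This causes breakthrough with some membranes, but BioEX has a thick retentive region and is comparatively tolerant of both. At this loading, any escape should be near or below detection, and the separate wash assay tests for it.

Pressure should therefore be low and nearly flat, roughly a few tenths of a bar, falling towards zero during the pause and returning to a similar or slightly lower level during the wash. Filtrate and wash from both filters should contain little or no detectable virus, while the hold control stays near 10^6 TCID50/ml. Expect at least 4 logs of clearance, or roughly 5 or more if the assayed volume allows it to be demonstrated.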